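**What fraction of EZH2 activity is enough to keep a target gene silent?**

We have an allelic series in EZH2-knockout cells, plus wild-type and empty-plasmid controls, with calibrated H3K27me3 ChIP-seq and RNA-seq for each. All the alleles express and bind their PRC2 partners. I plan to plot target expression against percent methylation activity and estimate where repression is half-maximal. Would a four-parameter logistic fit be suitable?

**Best answer**

Possibly, but fix the horizontal axis first. Run a matched, assembling, catalytically dead rescue alongside the series and use x = 100 × (allele − dead)/(WT − dead) within replicates.

Unrescued knockouts can build up EZH1, which recedes with either active or inactive EZH2. Anchoring on empty plasmid would then remove a background your alleles lack, shifting weak ones leftward most and making repression seem to need less activity than it does. This offset has no established general size, and EZH1 is only its suspected cause, so plot empty plasmid separately to see yours.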